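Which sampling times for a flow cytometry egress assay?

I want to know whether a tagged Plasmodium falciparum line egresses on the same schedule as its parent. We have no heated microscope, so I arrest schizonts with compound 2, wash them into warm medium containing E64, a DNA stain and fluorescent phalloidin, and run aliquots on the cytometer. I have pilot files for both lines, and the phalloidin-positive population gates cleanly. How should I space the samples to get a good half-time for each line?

Take E64 out of the tubes you use for timing. Besides blocking host cell rupture, it can delay vacuole rupture and host membrane poration, roughly doubling their time from washout. That delay happens in the cell, so a cytometer inherits it just as a microscope does. Treating both lines alike does not cancel it, because a difference that depends on E64's targets may shrink.

Without E64, porated cells last only seconds, so follow the loss of intact schizonts against counting beads instead. Match the arrest duration, take a baseline count, wash into medium at 37°C and time from washout. Sample about every two minutes for 30 minutes, then adjust the schedule from that curve. Report when half the eventual loss has occurred and what fraction remains intact. Count losses before the first sample as early events. Use a separate E64 tube to ask whether poration happens at all.

Results vary between labs, and evidence for hidden differences is thin. Check by comparing the gap between your lines with and without E64 across independent preparations.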